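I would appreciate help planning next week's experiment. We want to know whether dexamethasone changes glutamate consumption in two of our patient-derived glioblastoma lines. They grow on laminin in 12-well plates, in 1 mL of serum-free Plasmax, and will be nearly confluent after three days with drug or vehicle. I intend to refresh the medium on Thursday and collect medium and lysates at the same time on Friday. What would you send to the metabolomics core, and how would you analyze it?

Move most of your sampling to Thursday. Collect at 0, 0.5, 1, 2, 3 and 6 hours after the change, keep Friday's sample, and include cell-free wells throughout.

Plasmax provides around 100 µM glutamate, and cultures like yours can strip it out in about 3 hours. By Friday they may have gone 21 hours with hardly any. Dexamethasone can speed clearance, yet drug and vehicle would both show consumption equal to what you added. Not every lab finds this, so run a pilot plate first.

For each condition, subtract the cell-free change and fit the opening linear decline. With your 1 mL volume, the fall in µM per hour divided by mg of protein gives nmol per hour per mg. Compare those values, and regard any exhausted endpoint as giving a minimum rate.

Make sure several fitted points sit well above detection and that the slope survives losing the last. If not, collect sooner or increase the volume. Ask the core for glutamine too, as the cells may secrete it.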